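Dear colleague,

A hasty reader of a cell-sorting plot might decide that mice lacking the actin regulator Arp2/3 from development have only modestly altered microglia. But these brain immune cells are selected by the marker CD11b, and the most altered subset has lost much of it, for reasons still unproven. Those cells can fall outside the selection.

The point travels well: when being measured depends on keeping a marker, reassuring results may describe only what kept it. Now to your proposal.

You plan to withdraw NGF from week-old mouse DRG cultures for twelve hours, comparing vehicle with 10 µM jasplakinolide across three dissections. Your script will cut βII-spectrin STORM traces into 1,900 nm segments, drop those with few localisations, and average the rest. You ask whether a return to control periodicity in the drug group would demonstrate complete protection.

Your localisation cutoff acts as the sorter's gate, and the dropped segments are the cells left outside it. The worse a stretch's spectrin loss, the less likely it is to count against the drug. You could conclude that order is preserved where spectrin remains, but no more.

I don't suggest a common mechanism, as this one is unknown too. What is known is that withdrawal scrambles spectrin while leaving its coverage unchanged, and that 10 µM jasplakinolide maintains order in most regions while emptying some.

Please trace axons from a βIII-tubulin co-stain, starting about 3 mm from the cell bodies, because nearer regions appear poorly periodic even in healthy cultures. Add a drug-treated group with NGF. Then give the spectrin-covered fraction of axon length alongside periodicity, and check whether restoring the dropped segments changes your conclusion.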